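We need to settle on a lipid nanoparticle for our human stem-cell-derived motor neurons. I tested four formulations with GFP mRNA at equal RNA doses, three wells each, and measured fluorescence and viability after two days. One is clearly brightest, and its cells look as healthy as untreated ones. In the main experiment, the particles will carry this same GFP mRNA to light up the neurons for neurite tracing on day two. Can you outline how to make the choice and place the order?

Go ahead with the brightest formulation. A fluorescence ranking can mislead when GFP stands in for a different payload, such as long Cas9 mRNA together with a small guide, because the order of formulations can change with the cargo. Your particles will carry the transcript you already tested, into the same cells, for viewing on the same day. Fluorescence is the outcome you need, so your screen measures it directly.

1. Check that all wells were read with identical instrument settings and that the detector was not saturated. Use untreated neurons to establish background and a threshold for positive cells.

2. For each well, calculate the median fluorescence of live cells, subtract background, and record the fraction that is positive. Average the three wells for each formulation and note their spread. Treat wells, rather than individual cells, as the replicates.

3. Put those values beside your viability measurements. Confirm that the leader has not caused cell loss, beading or shortened neurites, since damage would distort the shapes you want to trace.

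4. Image a few treated wells with the microscope and exposure planned for the main experiment. Make sure that thin distal processes stand out from background and that neighboring cells can be told apart.

5. If there is signal to spare, try a lower dose of the leading formulation. Keep the lowest dose that permits reliable tracing on day two.

6. Repeat that condition with a fresh particle preparation and a new differentiation, including the runner-up at the same dose. Should their difference fall within the variation between batches, prefer whichever is less toxic or less expensive.

7. Multiply the chosen amount per well by the planned number of wells, allow for preparation losses and repeats, and order as much as you can use within its shelf life.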